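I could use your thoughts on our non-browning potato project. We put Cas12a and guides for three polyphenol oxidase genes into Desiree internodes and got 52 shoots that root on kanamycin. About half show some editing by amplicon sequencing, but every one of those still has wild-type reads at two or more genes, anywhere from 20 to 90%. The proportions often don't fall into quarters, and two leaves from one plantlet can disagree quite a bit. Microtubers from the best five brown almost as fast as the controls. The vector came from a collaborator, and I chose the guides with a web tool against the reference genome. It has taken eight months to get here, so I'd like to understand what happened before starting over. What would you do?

Your plants are most likely chimeras from weak, late editing. A uniform tetraploid should give roughly quarters and matching leaves, and the remaining wild-type copies would explain the browning. I'd check three things, in this order:

- Cas12a may be underperforming, since it is sluggish at potato culture temperatures. Ask which variant, promoters and guide layout you have. Try several days at 28 to 30 °C early in regeneration, or switch to intron-containing, temperature-tolerant LbCas12a.
- The guides may be weak or mismatch Desiree alleles. Inspect your existing wild-type reads for spacer and PAM variants. An allele that never edits and carries a mismatch needs a new guide.
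- You may have missed the main tuber gene. Confirm that StPPO2 is targeted and prioritize all four copies.

Start with the reads, then compare guides in Desiree protoplasts at your usual temperature and at 29 °C. General improvement with warmth implicates the nuclease, while isolated failures implicate guides.

Meanwhile, if the guides match, regenerate fresh shoots from your best five plants with the warm treatment. This allows more editing and helps resolve chimeras, which nodal cuttings often preserve. Genotype two separate leaves, and test browning only in lines with all StPPO2 copies disrupted.

If that fails, rebuild with validated guides, or regenerate from edited protoplasts, which gives fewer chimeras but more somaclonal variation. If you are rebuilding a compact repeat-spacer array, try hammerhead and HDV ribozymes around each guide, in a cassette with its own strong Pol II promoter. This can give more complete knockouts in rice, but the benefit varies and may not carry over to potato, so first compare both layouts in Desiree with the same spacers.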